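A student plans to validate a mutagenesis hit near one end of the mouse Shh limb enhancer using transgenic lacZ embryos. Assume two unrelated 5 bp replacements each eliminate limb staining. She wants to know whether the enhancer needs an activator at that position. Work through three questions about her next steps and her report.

Truncate past the site and compare with the intact and substituted reporters.

**Why aren't two replacements enough?** This enhancer can work without a region in which substitutions silence it.

**What if truncation preserves staining?** Invert the region with and without a replacement. Before rejecting activation, mutate neighbors separately and with the replacement to seek a repressor.

**What could she then write?** "Silencing likely reflects interference from the altered region" is fair after inversion rescue. "No activator binds" overreaches, as does "Shh doesn't need this region" without native editing. For now, she should report only that the replacements abolish staining.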